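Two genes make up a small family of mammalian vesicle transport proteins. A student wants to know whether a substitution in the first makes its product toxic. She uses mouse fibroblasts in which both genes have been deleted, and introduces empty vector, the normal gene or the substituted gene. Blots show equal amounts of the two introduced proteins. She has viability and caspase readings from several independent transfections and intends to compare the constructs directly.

**Question 1. When can cells lacking a protein give a misleading comparison of its normal and variant forms?**

They can mislead when they still express a paralog that does the same job. Adding the normal protein may then raise combined activity enough to kill cells, so a toxic variant appears no worse. Comparing the constructs with and without paralog knockdown tests that possibility.

**Question 2. Does this student need those additional conditions?**

She does not. The family has only two members, and her fibroblasts have lost both. No paralog remains to contribute activity, and an siRNA would have nothing to deplete. Her direct comparison is appropriate.

**Question 3. How should she analyze and interpret her readings?**

She should divide each by the empty-vector value from the same transfection, then test variant against normal across transfections. Lower viability and higher caspase activity than both controls would support a toxic gain of function, to be confirmed at endogenous expression. A merely inactive variant should behave like empty vector.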